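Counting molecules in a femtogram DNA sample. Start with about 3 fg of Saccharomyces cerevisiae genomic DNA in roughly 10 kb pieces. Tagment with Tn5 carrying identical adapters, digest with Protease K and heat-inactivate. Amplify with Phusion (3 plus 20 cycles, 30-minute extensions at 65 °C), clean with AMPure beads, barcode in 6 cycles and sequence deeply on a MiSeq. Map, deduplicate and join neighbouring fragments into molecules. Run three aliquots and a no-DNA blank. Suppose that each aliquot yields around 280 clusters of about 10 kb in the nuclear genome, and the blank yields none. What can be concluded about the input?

The obvious reading is that each aliquot held roughly 300 yeast DNA molecules and that most were detected. One femtogram is about 1 Mb of double-stranded DNA, so 3 fg corresponds to about 300 pieces of 10 kb. The 280 clusters span about 2.8 Mb, and the empty blank argues against reagent contamination.

Tn5 has sequence preferences, which could undo the count if whole molecules escaped because of their GC content. That would require a 10 kb stretch to yield almost no amplifiable fragments. However, the preference is modest and local, each molecule offers many usable insertion sites, and yeast nuclear DNA stays fairly close to 38% GC at this scale. Bias may make coverage uneven within a cluster, but it should rarely erase one. Substantial hidden losses would also be hard to reconcile with recovering nearly the expected mass three times.

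The straightforward reading holds. Allowing for chance overlaps that merge some molecules, each aliquot contained roughly 300 nuclear DNA pieces, or about 3 fg, equivalent to a quarter of a haploid genome.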